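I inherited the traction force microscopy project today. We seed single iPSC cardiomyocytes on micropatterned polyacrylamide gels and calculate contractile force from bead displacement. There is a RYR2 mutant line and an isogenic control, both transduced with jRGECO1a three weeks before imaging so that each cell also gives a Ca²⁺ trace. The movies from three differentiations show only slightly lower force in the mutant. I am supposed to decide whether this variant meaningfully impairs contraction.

Before calling it mild, I have to consider that three weeks with a Ca²⁺-binding protein could have partly treated the mutant and weakened the control. Giving both the sensor would not cancel that. I don't know whether jRGECO1a does this here, so I'll test it.

I'll split new batches of each line into untransduced, empty-vector and sensor groups, since bead tracking needs no indicator. With R as mean mutant force over mean control force, my answer is the untransduced 1 − R. If R(sensor) clearly exceeds R(empty vector), the existing movies understate the defect.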